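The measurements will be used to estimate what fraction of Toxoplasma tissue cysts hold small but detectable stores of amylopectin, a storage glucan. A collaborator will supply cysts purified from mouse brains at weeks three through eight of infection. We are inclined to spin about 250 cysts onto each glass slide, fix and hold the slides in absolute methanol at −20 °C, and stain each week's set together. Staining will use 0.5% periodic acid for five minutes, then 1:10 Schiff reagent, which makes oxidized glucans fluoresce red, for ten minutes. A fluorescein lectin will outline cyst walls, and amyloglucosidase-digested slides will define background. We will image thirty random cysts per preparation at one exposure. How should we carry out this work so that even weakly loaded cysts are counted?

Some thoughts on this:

A weakly loaded cyst counts only if its few granules survive processing and outshine the background. Will they survive methanol? Amylopectin is insoluble in it, so cold storage should not dissolve the stores. However, methanol extracts membranes and precipitates proteins without crosslinking them. During the subsequent aqueous acid treatments and washes, small granules or loosely packed glucan could escape from poorly supported cytoplasm. A rich cyst would remain red after some loss, while a poor one could become indistinguishable from an empty one.

Would the digested slides reveal that? They would not, because they show only what remains without glucan. The lectin could also outline a perfectly convincing wall around depleted contents. Formaldehyde crosslinks the surrounding protein and may retain granules better, although residual aldehydes can react with Schiff reagent, so it needs its own digested background.

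Could something else supply the red signal? Periodic acid also oxidizes wall and matrix glycoproteins. These resist amyloglucosidase, so the planned control accounts for them, and the outline allows the wall to be excluded. I am not worried about that source.

Is detection sensitive enough? Fluorescence needs little bound dye, so dilute Schiff reagent is reasonable. But an exposure chosen to keep the brightest cysts unsaturated could push faint ones into camera noise. Since the outcome is the fraction with small stores, saturating the richest cysts costs little. As for sampling, thirty cysts give an uncertainty of up to about eighteen percentage points either way, which makes each estimate coarse without selectively missing weak cysts.

My main concern is an undercount from methanol-only fixation, which I regard as plausible but unproven. Before committing the series, split one preparation between the proposed methanol storage and paraformaldehyde fixation, stain both together with matched digested slides, and adopt whichever better separates faint granules from background. Then fix the common exposure so that the digested background sits just above camera noise, and run the remaining work as proposed.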